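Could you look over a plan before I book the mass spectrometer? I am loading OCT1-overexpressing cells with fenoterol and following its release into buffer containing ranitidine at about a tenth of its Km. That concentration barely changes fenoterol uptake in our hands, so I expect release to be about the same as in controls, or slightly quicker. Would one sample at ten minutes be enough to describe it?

Plan for the possibility that ranitidine slows release substantially. A second substrate can roughly double retention within two minutes, possibly by building up inside and obstructing export. Your low concentration and unchanged uptake cannot exclude that.

Load for 60 minutes, wash twice, and add buffer with or without ranitidine. Measure cellular fenoterol at 0, 0.5, 2, 5 and 10 minutes, including empty-vector controls. Divide treated by buffer values, reading ratios above one as slower efflux. The doubling comes from a single, different pair, so let your measurements settle direction and size.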